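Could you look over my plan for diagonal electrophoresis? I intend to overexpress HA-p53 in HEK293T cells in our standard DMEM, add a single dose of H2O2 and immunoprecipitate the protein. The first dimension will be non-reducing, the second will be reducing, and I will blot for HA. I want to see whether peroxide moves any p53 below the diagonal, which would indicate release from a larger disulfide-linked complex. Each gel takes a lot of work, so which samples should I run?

Change the culture medium before you pour any gels. As is known from ordinary non-reducing blots, p53 overexpressed in these cells gives no clear complexes after an H2O2 bolus in standard 4.5 g/L glucose DMEM. A second dimension separates the same material, so an empty region below the diagonal would mislead you. After low-glucose culture, peroxide gives about as much complex as diamide does.

Grow the cells in DMEM with 1 g/L glucose. The necessary adaptation time is unsettled, so include both overnight and several days at first. For each, prepare untreated, H2O2-treated and diamide-treated dishes, and harvest at about 15 minutes.

Block thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, lyse with 100 mM iodoacetamide and immunoprecipitate. Run small aliquots on an ordinary gel, with and without reductant, to choose the adaptation time with the clearest induction over untreated cells.

Take those three samples into the diagonal gels, score the p53 spots that peroxide adds below the diagonal, and state the glucose concentration in the legend.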